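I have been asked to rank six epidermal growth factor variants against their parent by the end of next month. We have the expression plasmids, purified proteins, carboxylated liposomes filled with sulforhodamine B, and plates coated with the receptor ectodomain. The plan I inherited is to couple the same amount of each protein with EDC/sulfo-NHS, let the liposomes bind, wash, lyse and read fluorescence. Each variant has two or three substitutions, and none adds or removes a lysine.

My ranking needs comparable presentation, and conserved lysines won't guarantee that. Other substitutions probably alter how much protein couples and which way it faces, so a good binder could read as blank. The evidence is limited to one protein family, but I can avoid the gamble by giving all seven proteins one attachment point.

I'll put an identical Avi-tag on a terminus away from the receptor contact. Each protein, at 100 µM, gets BirA, 150 µM biotin, 10 mM ATP and 10 mM magnesium acetate for two hours at 30 °C. After thoroughly removing free biotin, I'll look for a nearly complete SDS-PAGE shift, adding threefold excess neutravidin to boiled, cooled samples.

Then I'll split one purified batch of neutravidin liposomes and preincubate each portion with its protein, titrating from around 1–4 nM at 1 µM total lipid. Too much can depress the signal, so I'll compare equal molar loadings at or below the peak, each with blocker-only wells. That ranking will reflect avidity. Affinities would need SPR or BLI on uncoupled protein.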